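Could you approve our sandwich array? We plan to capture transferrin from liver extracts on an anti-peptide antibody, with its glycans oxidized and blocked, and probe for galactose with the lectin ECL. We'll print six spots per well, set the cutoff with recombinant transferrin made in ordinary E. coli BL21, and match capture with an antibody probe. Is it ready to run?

Most people would worry about ECL binding the capture antibody, but you've blocked those sugars.

I paused at the stand-in that defines zero. A baseline with activity of its own conceals real effects, as when bare steel lowers virus recovery and makes an antiviral coating look useless. Here, the danger would be a control carrying other glycans. Yeast-made protein showing only high-mannose glycans can bind ECL more strongly than a galactosylated form, possibly through cross-reaction, and lift the cutoff above real positives. Laboratories differ on this, so check it whenever you use yeast material.

Ordinary BL21, however, doesn't glycosylate transferrin, so your control offers no glycan to mistake. Go ahead at matched capture, and set the cutoff at the mean of its replicate wells plus three standard deviations.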